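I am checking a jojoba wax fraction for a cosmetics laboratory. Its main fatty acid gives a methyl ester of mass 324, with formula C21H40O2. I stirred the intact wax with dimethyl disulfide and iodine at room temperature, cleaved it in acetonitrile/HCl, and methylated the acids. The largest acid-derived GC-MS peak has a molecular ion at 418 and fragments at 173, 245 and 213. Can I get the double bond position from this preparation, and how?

Pair the ions at 173 and 245, because they sum to 418 and mark cleavage between the former alkene carbons. The ion at 213 is 245 minus methanol, which identifies 245 as the carboxyl end.

Acid treatment would be a concern if the chain had a hydroxyl immediately beside its double bond. The adduct of such an alcohol breaks down in acetonitrile/HCl, leaving mostly two isomeric allylic thioethers, and an allylic acetate gives those thioethers directly. Your formula has just two oxygens, both belonging to the methyl ester, so neither group is present. The adduct of an isolated double bond survives this hydrolysis, consistent with your product being 94 heavier than the untreated ester.

Finish with the routine carbon count. The carboxyl fragment contains (245 − 91)/14 = 11 chain carbons, and the other contains (173 − 47)/14 = 9. Together they account for all twenty, with the double bond between C11 and C12. You can report 11-eicosenoic acid and keep the same preparation for your remaining wax fractions.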